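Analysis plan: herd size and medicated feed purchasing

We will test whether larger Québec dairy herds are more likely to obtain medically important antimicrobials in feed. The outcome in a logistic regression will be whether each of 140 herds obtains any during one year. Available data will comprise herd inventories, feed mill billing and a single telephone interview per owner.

Before fitting the model, we will check each herd's outcome against prescriptions and premix sales from all its veterinary practices. Agreement between billing and interviews cannot validate that outcome, because both can omit the same buyers. Premixes sold by veterinarians bypass mills, while the reason interviews miss these herds is unknown.

A purchase or reported use of a medically important drug in any source will make a herd positive. An unfilled prescription will not. If veterinary records are unavailable, we will report the positive count as a minimum and the association as applying only to detected buyers.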